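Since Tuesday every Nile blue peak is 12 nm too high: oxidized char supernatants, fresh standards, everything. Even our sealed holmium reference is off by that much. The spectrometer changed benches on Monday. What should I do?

Your spectrometer needs its wavelength scale recalibrated. A sealed holmium reference does not shift with sample chemistry, so the fault is in the instrument, most likely because the move jolted the optics or the grating drive lost its home position.

Save today's holmium scan as a record, then switch off and empty the sample compartment. Check that any transport lock has been released, the instrument sits level, and any fibers or accessories are seated properly. Restart it so that it reinitializes, allow 30 minutes to warm up, and rescan the holmium. If the offset remains, run the wavelength calibration in the manual, usually found in a maintenance or utilities menu. Many instruments do this using the deuterium lamp line at 656.1 nm, while compact array models may need new calibration coefficients.

Verify with a slow scan at a bandwidth of about 1 nm, if adjustable. Holmium solution has peaks near 361.3, 536.6 and 640.5 nm, the last being conveniently close to Nile blue. Glass differs slightly, so use your certificate values. All should fall within the instrument's specification, typically 0.5 to 1 nm. Then record a new baseline and run fresh standards.

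If calibration fails or the error returns after a restart, call service and send them the holmium scans. An error of 12 nm may exceed what the automatic routine can correct, and I would leave internal realignment to them. In the meantime, borrow another instrument or, if the offset is stable, measure concentrations at the apparent peak against standards run in the same session.

Flag everything measured since Monday's move and tell the other users. Saved spectra can be corrected approximately if the offset is uniform, and concentrations are probably usable where samples and standards were both read after the move. Repeat any fixed-wavelength readings that relied on the old calibration curve.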